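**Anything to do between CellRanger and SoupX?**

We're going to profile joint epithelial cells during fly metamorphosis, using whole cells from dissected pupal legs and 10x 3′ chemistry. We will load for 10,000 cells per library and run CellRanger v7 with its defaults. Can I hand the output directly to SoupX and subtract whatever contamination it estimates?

Check the cell calls first. In this tissue, v7 routinely calls more cells than expected, and the low-UMI extras can inflate SoupX's estimate, so that too many counts get subtracted.

For each library, compare estimates from the default calls and the top 10,000, 12,000 and 14,000 barcodes. If the estimate drops and levels off, and the omitted barcodes have no distinct markers, rerun with `--force-cells=12000`. Plot log UMIs per barcode and raise the cap if the lower peak has gone. Then trim that peak at the library's own trough before correcting.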